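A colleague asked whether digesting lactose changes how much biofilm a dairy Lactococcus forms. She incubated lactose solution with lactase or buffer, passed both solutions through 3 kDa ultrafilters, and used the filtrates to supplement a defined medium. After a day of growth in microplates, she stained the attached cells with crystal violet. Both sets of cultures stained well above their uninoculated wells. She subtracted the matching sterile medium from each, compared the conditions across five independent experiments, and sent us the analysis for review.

Her analysis is appropriate. An enzyme in a crystal violet experiment deserves a second look, because protein added to the wells can produce more staining in sterile medium than it contributes alongside bacteria. A matched blank then takes away signal that the culture never contained, and an inactive protein can appear to inhibit biofilm.

That requires the protein to reach the plate. Lactase is far too large to pass through a 3 kDa membrane, and she used only the filtrates. Her wells received sugars and buffer salts while the enzyme stayed behind. There is therefore no added protein to coat the plastic or hold dye, and the sterile wells can serve as ordinary blanks.

She should keep the calculation as it is. For each experiment, average the replicate wells, subtract the corresponding sterile mean, and take the digested value minus the undigested value. Report the mean of the five differences with its confidence interval, describing it as the effect of lactose digestion on stained biomass.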